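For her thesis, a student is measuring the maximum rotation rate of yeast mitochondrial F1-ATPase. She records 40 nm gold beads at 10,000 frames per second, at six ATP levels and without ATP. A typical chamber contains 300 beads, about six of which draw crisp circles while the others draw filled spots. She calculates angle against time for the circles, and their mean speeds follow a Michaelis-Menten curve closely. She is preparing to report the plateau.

Six beads out of 300 is only 2%, whereas a good sample can contain 25% or more rotors. Many of her filled spots may be turning.

**Question 1. Does the close fit justify reporting her plateau as the population Vmax?**

It does not. Crisp circles can favor slow motors, and a similar proportional loss at every ATP level preserves both Km and the fit. An error of roughly a fifth is plausible, although evidence on its size is limited. Without reanalysis, she should state that her value may be below the population mean.

**Question 2. How should she bring in the filled spots?**

She must both identify and measure rotors spectrally, because her angle routine will drop revolutions when noise carries a spot across its center.

She tracks all beads, control included, and eliminates jumping tracks and pairs revealed by brightness or radius. The two-sided power spectrum of x + iy supplies F in the motor's direction and R against it. Each bead's score is sum(F − R)/sum(F + R), taken from a drift cutoff to 5,000 Hz. The cutoff is the smaller of 10 Hz and 5% of the usual rotation rate.

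If a bead stops, she fits its angle with a robust piecewise trend and uses the longest interval exceeding one-third of its maximum speed. A Gaussian fitted to F − R for that interval is centered on the rotation rate.

Initially, a bead qualifies if its score reaches 0.15 overall and 0.2 while turning, and the Gaussian accounts for at least 80% of the difference spectrum's area. No ring is needed. She averages qualifying speeds at each ATP level and refits.

**Question 3. How can she verify the new answer?**

A plot of score against apparent angular speed should be symmetric around zero without ATP and gain a one-sided tail with it. She tightens the criteria until hardly any controls qualify and applies mirrored criteria to estimate false positives.

Next she finds clean beads, with no more than 2% of points within one-third of the fitted radius. Agreement between their angle and spectral speeds supports the estimator. A gap between their spectral speeds and the remaining rotors' reveals selection bias.

She also confirms that rotation is sustained, mainly unidirectional and far below 5,000 Hz. Any dwell or substep analysis stays with the clean traces.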